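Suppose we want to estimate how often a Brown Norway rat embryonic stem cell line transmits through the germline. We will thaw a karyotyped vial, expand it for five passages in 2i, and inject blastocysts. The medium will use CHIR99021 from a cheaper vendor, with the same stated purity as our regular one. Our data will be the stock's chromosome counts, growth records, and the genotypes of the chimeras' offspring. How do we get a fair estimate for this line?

Work backward from the offspring. Transmission depends on the chromosomes of the injected cells, and those reflect both the frozen stock and every division since thawing. The stock's karyotype covers only the first part.

The second part can be large. In rat ES cells in 2i, a different source of CHIR99021 can leave half or more of the cells aneuploid in as few as three passages, despite matching labels and normal growth. Impurities might be responsible, through extra GSK3 inhibition or another route, but that is unproven. We could therefore blame the line for damage done by its medium.

It follows that we need chromosome counts after exposure. Since even a good product leaves roughly a sixth to a third of cells aneuploid, we also need a control with the same starting cells and time in culture. That gives the procedure.

1. Keep the working cells in the proven product, and reserve some of it along with unexposed frozen vials.
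2. Split one unexposed, karyotyped vial between old and new CHIR99021, each at 3 µM with 0.5 µM PD0325901.
3. Passage every 48 hours at least three times.
4. Karyotype about 55 metaphases per culture, preferably blind.
5. With euploid fractions a (old) and b (new), from m and n metaphases, calculate the drop and its approximate 95% interval as (a − b) ± 1.96 × √[a(1 − a)/m + b(1 − b)/n].

This usually detects a 25-percentage-point drop, though it cannot reveal the cause. A clear fall means rejecting the product and restarting any exposed cultures from unexposed stock. Two poor cultures send us to the stock, shared reagents and spreads. An unclear result calls for another thaw and more metaphases.

We adopt the cheaper product only if euploidy meets our injection threshold and the interval excludes an unacceptable drop. Until then, we measure transmission with cells grown in the proven one.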